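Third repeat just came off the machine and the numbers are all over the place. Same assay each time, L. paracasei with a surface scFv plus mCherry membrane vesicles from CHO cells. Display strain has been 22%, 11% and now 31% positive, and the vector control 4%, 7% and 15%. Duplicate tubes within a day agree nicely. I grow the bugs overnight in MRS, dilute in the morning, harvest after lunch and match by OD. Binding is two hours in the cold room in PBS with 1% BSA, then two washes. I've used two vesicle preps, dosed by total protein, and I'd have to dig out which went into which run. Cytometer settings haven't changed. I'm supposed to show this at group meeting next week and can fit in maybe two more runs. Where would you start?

I'd start with the vesicle preps, so dig out which went into which run. Total protein is a poor measure of vesicle dose because carryover varies, and preps also differ in aggregation and stickiness. If the 15% background belongs to one prep, that's your lead. Check freeze-thaw history too, since a background climbing from 4 to 7 to 15% could reflect ageing stock.

Next I'd suspect the cultures. Harvesting by the clock lets growth phase vary, and matching OD afterwards doesn't correct scFv display, which could explain the weak second run. Chains and clumps also pick up more vesicles per event, so look at scatter in your existing files and check whether the positives are mostly large events. Your duplicates make pipetting and washing unlikely culprits.

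Use the first run to separate these. Test both preps on both strains, each harvested at two ODs, say 0.5 and 1.0. Include no-vesicle tubes, and stain an aliquot for the scFv's tag if it has one. Differences that follow the prep implicate the vesicles, while differences that follow harvest OD implicate the cultures. Give the vesicles a brief spin, about 2,000 g for five minutes, and measure mCherry fluorescence in each stock so you can dose by that, or by particle count if available.

For the second run, take the better prep and harvest OD, and test three doses, such as a quarter, half and all of your usual amount, on two independent cultures per strain. Keep the dose with the best separation and freeze single-use aliquots. If both preps give high background, clean one up by size exclusion after the meeting. In that case, also try both strains with and without 50 mM methyl-α-D-mannopyranoside in the binding buffer, since vesicle glycans may be binding bacterial lectins that BSA doesn't block. This depends on the strain, so keep the sugar only if background falls and capture holds.

At group meeting, show each day as a connected pair, labelled by prep, with fluorescence histograms alongside, since small shifts near a gate can swing percent positive. Display beat vector in all three runs, by 18, 4 and 16 percentage points, so you can fairly say that the direction is consistent and the size isn't settled yet.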